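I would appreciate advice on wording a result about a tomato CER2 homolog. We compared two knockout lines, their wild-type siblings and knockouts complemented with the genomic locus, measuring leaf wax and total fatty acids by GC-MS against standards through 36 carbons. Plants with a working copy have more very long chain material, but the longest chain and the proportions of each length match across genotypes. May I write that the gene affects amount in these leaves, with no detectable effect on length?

Yes. I would hesitate if this pattern came from galactose-induced yeast, where the expression conditions can hide an elongation cycle. That would call for retesting with the GPD promoter, glucose and 72 hours in a wild-type diploid.

Your measurements come from tomato itself, with the gene under its own promoter, so no yeast culture is limiting the products. Proceed with the ordinary analysis. Normalize to leaf area, compare totals and length distributions separately across genotypes, give your detection limits, and state the conclusion for the leaves you sampled.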